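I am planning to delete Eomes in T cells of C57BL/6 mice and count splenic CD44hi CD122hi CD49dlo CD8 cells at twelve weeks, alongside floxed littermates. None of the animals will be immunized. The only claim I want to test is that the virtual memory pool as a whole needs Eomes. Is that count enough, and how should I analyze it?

Yes, it is enough. That gate can mislead when a change is attributed to its Ly49− or Ly49+ portion, because the two can diverge with age or genotype. Labs disagree on the extent, so such claims call for checking the comparison with and without Ly49+ cells. Yours concerns the whole pool's need for Eomes, which both portions require.

Keep your panel. For each mouse, multiply the gate's fraction of live cells by the live splenocyte count, then compare frequencies and cells per spleen between genotypes using the undivided gate.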